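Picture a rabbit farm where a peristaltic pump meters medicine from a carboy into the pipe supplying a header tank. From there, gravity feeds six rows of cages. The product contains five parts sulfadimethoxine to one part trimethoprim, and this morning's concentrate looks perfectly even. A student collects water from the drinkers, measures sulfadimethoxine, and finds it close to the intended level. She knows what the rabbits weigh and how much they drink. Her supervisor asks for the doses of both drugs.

How many of you would divide by five? You would be assuming that both drugs survived the journey equally. Yet trimethoprim can reach drinkers at a few percent of target while its partner arrives almost in full. It probably precipitates, and you may see nothing until later. We know too little to predict the loss on this farm.

For now, she must write "not determined" for trimethoprim, with a footnote giving the nominal dose and saying that the rabbits may have received far less.

To get a number, she has to measure trimethoprim itself where the rabbits drink. She should assay both drugs in the carboy and at several drinkers, before each refill and roughly 1, 4, 8 and 12 hours later, then divide each result by its target. If both start low, the tank and pipes are probably still filling. If one stays low, she compares carboy and drinkers to find where it went.

Then, drug by drug, she multiplies milligrams per litre by litres drunk per kilogram and adds up the day's intervals.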